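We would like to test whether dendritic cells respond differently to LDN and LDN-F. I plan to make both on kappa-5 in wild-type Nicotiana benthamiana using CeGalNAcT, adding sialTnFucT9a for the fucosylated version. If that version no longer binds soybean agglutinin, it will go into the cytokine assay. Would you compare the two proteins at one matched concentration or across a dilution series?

Use a dilution series, but change the fucosylated preparation first. Your hybrid enzyme yields limited LDN-F mixed with substantial fucosylated terminal GlcNAc. Neither offers the lectin an exposed GalNAc, so the mixture would pass your check. A cytokine difference could then come from the wrong glycan, and a null result could reflect too little LDN-F.

1. Remake the protein with schistosome FucTD or FucTE. With your carrier and host, these give predominantly LDN-F and no detectable side product. Keep the version without fucosyltransferase as your comparator.

2. Purify both proteins, release the glycans from a portion of each, and tag them with anthranilic acid.

3. Acquire negative-ion MALDI-TOF spectra, then repeat after treatment with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase, which resolves some ambiguous masses.

4. Inspect m/z 1860 for LDN-F and 1657 for digestion-resistant fucosylated GlcNAc, both with core xylose and fucose.

If the lighter species is substantial, any cell response must be attributed to a mixture. If it is absent and LDN-F dominates, proceed with the dilution series at matched protein concentrations.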